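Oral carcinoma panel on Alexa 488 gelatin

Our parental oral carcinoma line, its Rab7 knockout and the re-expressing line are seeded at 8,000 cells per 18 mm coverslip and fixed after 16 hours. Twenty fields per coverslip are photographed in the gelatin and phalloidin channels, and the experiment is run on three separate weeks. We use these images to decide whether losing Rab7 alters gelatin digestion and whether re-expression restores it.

1. Outline cells by thresholding phalloidin and filling holes. Treat the remaining surface as a second compartment, because altered trafficking can change protease export on vesicles far more than digestion under the cell. A single sum would obscure this.
2. Tally spots in each compartment with filenames hidden, so expectations cannot guide faint calls.
3. Divide exterior spots by unoccupied area, and compare with a coverslip incubated in medium only to allow for coating flaws. Verify similar cell numbers, which this ratio ignores.
4. Alongside it, plot 100 × degrading cells ÷ all cells, and interior spots ÷ degrading cells. Either may stay flat while the exterior value moves.
5. Follow all three lines on Alexa 488 gelatin every 10 minutes for 16 hours. Other coatings can rank speeds differently. Unless the line with most exterior spots is faster, longer trails are an unlikely cause, though heavier footprints remain possible.
6. Seek MT1-MMP and CD63 in exterior spots and vesicle pellets, assay conditioned medium by zymography, and rescore after MT1-MMP knockdown. Evidence for this route comes from few cell lines, so ours need their own confirmation.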